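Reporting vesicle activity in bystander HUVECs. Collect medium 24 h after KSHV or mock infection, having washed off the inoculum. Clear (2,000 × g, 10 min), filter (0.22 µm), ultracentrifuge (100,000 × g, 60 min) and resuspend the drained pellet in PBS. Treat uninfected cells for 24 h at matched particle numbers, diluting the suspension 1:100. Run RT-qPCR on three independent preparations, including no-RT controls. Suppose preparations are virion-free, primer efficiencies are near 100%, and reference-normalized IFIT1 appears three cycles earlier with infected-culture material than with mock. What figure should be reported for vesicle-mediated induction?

Three cycles at near-perfect efficiency gives me 2³, or eightfold. Before crediting that to vesicles, I want to consider whether interferon or another soluble cytokine could have come along, since IFIT1 is very interferon-responsive and the pellet was never washed.

Free cytokines are far too small to sediment appreciably in an hour at 100,000 × g, so they would arrive mainly in leftover liquid. As a rough estimate, a drained tube might retain 10–20 µL, taken up in 100–200 µL of PBS. With the further 1:100 dilution, recipients would see about a thousandth of the concentration in conditioned medium. If eightfold induction takes roughly a few units of interferon per mL, the original medium would need thousands of units per mL. That seems unlikely for KSHV-infected cultures, as the virus actively dampens interferon production. Carryover is therefore a poor explanation, and virions are excluded by the premise.

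I would report approximately eightfold induction of IFIT1 mRNA (ΔΔCt = −3, log₂ fold change = 3) by vesicle preparations from infected cultures relative to mock, at matched particle numbers after 24 hours. I would calculate the interval from the three preparations' ΔΔCt values and then convert it to fold change.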